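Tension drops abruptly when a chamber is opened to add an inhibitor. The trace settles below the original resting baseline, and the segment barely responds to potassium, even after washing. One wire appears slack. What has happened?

Most likely, the wire was knocked loose or slipped from under its screw as you opened the chamber. The segment has lost its stretch and can no longer transmit force properly, which explains both the low baseline and the weak potassium response. An inhibitor would not loosen a wire.

Look under the microscope, then open the jaws slightly while watching the force:

- If the wire moves at its screw and the vessel looks intact, it has slipped. Bring the jaws together, pull the wire taut and refasten it, or replace it if bent. Then renormalize and equilibrate for 30 minutes.
- If both wires are secure but the wall is split or force barely rises, the vessel has torn or been overstretched. Mount a fresh segment.
- If the mounting and vessel look sound, check for a loose jaw or support, then test the transducer with its calibration weight.

Exclude the data from the drop onward. Restart with a rescued segment only if its potassium response returns to roughly 80 to 90% of the original, its endothelium still responds if that matters, and any inhibitor added is washable.

Next time, wind the wires clockwise so that tightening the screws pulls them taut, and add drugs through the lid's port with the tip well clear of the jaws.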